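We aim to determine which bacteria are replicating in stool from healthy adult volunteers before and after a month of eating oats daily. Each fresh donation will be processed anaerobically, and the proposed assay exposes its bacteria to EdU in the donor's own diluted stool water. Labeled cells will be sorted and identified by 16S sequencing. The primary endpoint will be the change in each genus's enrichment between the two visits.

The medium will be settled before enrollment. In feces from healthy C57BL/6 mice, diluted supernatant alone gives essentially no EdU signal, and adding an equal volume of reduced BHI brings labeling near that in broth. This warrants a check in human stool.

Pilot samples will be incubated in stool water mixed 1:1 with reduced, hemin-containing BHI, in other ratios, and in pure broth. Each condition will run anaerobically for three hours at 37°C, with 20 µM EdU and without it. After fixation, clicking and DNA staining, we will calculate (positive events − clicked no-EdU background) ÷ all DNA-stained cells.

Study sequencing will cover sorted positives, sheath fluid, and both starting and whole incubated communities. Because composition is expected to shift, enrichment will be expressed relative to the incubated community. Many human gut isolates, including certain Bacteroides and Akkermansia, grow without labeling, so absences will count only for taxa confirmed to label.

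We will use the 1:1 mixture at both visits, provided that its pilot labeling roughly matches that of broth.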